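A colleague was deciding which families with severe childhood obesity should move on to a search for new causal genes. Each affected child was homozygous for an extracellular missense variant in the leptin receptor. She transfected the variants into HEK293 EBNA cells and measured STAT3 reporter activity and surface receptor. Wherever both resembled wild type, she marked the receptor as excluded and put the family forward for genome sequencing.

The exclusions are premature and could send her searching for a cause she has already found. Production cells can make a faulty receptor pass both tests, possibly through more effective folding, although evidence is limited. She should repeat the same assays in a neuronal line, preferably hypothalamic, and an unrelated non-production line. Each needs benign and pathogenic controls to set thresholds, ideally including a mild folding mutant that must fail. Only variants passing in both count as functionally normal. For the other families, the leptin receptor remains a candidate.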